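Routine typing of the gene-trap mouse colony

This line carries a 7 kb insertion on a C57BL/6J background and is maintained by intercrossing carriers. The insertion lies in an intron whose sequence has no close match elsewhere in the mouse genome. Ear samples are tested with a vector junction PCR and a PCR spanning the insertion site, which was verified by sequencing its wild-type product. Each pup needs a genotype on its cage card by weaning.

Read the genotypes directly from the bands. An apparent intact-allele band needs further checking when the site has close genomic copies, because one of them may amplify in animals whose true alleles are both interrupted. This intron has no such copies, so the standard procedure is sufficient.

1. Run both reactions on every pup, because each reports only one of the two alleles.
2. Include a known carrier, a wild type, and water. These show that both reactions work, that the junction band depends on the insertion, and that the reagents are clean.
3. Score a spanning band alone as wild type, since no insertion was detected.
4. Score both bands as heterozygous. Only the intact allele can supply the spanning product here, so there is no reason to sequence it from individual pups.
5. Score a junction band alone as homozygous, since the interrupted alleles are too long to amplify with the short extension time.
6. Repeat any sample with neither band from a fresh extract, because every genotype should give at least one product.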